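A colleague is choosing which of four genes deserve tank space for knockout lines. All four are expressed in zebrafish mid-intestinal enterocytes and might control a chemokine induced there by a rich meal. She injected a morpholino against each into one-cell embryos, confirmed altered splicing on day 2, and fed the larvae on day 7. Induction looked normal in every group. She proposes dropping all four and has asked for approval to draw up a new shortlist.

Keep the shortlist, because the injected oligos had probably worn off before the meal. Retest by immersing day 6 larvae in the same morpholinos at 20 µM, for 24 hours beforehand and throughout the challenge, alongside control-oligo siblings. Pinocytic mid-intestinal enterocytes take up enough unaided for partial knockdown, despite endosomal trapping. This route is only lightly validated, so check splicing in cells sorted for uptake of fluorescein-tagged oligo, and score the chemokine within that segment. Prioritize hits confirmed by a second oligo, remembering that residual protein can hide a real requirement.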